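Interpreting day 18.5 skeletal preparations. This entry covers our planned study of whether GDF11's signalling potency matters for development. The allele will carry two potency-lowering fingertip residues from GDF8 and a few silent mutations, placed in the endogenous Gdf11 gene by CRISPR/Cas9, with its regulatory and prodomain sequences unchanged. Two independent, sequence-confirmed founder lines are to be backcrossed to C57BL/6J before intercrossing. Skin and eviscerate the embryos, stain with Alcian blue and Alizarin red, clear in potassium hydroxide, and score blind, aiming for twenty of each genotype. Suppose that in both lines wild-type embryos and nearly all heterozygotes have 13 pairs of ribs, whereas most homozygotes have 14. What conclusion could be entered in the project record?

Let's ask what a rib count records. GDF11 helps time the transition from trunk to more posterior identities, so weaker signalling extends the thorax. Losing one Gdf11 copy typically adds one rib pair, and losing both adds several. Fourteen pairs therefore looks like a partial loss of function.

If the edit did nothing, could we still see this? Small lumbar ribs occur spontaneously, and both cartilage and bone stain, so we might count a few. But background variation or preparation damage would not select most homozygotes while sparing their littermates under blind scoring. An off-target mutation is similarly unlikely to track with genotype in two independent, backcrossed lines.

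Could we be seeing less protein instead of weaker protein? Both lines share the substitutions and silent changes, and ribs can't distinguish amount from potency. However, those changes would need to cut available ligand by something like half to explain the result alone. With regulatory and prodomain sequences intact, and residues borrowed from a close relative with the same fold, that is much less likely than their known effect on potency. Measuring embryonic transcript and mature protein would tighten the attribution.

We can record that the potency-lowering Gdf11 allele causes a largely recessive extra rib pair in two independent lines, consistent with a mild anterior transformation of the first lumbar vertebra. This supports the conclusion that normal axial patterning requires GDF11's full signalling potency, with ligand abundance not directly measured.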